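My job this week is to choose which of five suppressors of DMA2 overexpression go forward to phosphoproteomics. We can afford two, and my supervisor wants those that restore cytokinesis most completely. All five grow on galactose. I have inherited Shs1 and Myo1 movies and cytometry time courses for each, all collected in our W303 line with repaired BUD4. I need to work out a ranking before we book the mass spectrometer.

Ranking everything in one background is customary, but here it could discard a good suppressor. Repairing BUD4 can itself limit rescue: hyperactive Tem1 clears septins and supports growth with either allele, yet restores division by cytometry only with W303's truncation. My candidates may or may not share that dependence.

I will build control, defect, suppressor and combined strains with each allele, and confirm the defect in both. Then I will tabulate clearance, constriction, 1C recovery and growth separately by allele. We should choose each suppressor together with the background in which it divides.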